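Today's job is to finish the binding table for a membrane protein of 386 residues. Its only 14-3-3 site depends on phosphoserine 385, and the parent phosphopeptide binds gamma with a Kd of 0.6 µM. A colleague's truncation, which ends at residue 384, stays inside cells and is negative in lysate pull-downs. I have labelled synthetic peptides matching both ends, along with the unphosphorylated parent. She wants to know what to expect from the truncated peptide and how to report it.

Expect no specific binding, and confirm that with an ordinary titration. That is what I will tell her.

I would hesitate if the truncation removed only the residue after the phosphoserine. Such a mutant can look dead in cells because poorer phosphorylation compounds a moderate loss of affinity. Its synthetic phosphopeptide may be just 3 to 25 times weaker than the parent, and still tighter than a functional relative. But this protein ends at 384, and the serine was 385. The site is missing from both the cellular protein and the peptide, so synthesis restores nothing. Scaling from 0.6 µM would be unjustified, and the straightforward reading of her pull-down stands.

First, I will prepare the truncated peptide, the phosphorylated parent and the unphosphorylated parent at about 10 nM each in the same buffer.

Second, I will add gamma from 1 nM to about 100 µM, let the samples equilibrate, and read polarization in replicate. Gamma is a strong binder, so a negative will mean more than it would with sigma.

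Third, I will fit the parent to signal = baseline + amplitude × P/(Kd + P), where P is the gamma concentration. Recovering a Kd near the known value will show that the protein is active.

Fourth, I will compare the truncation with the unphosphorylated control. A slight rise shared by both at the highest concentrations would suggest viscosity or nonspecific association, and I will not force a Kd out of it. A clear saturating curve would send me to check the peptide's identity.

Finally, if the trace is flat, I will enter "no binding detected up to 100 µM gamma" in the table. There is no reason to measure kinase rates or cellular phosphorylation at a residue that the mutant does not have.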